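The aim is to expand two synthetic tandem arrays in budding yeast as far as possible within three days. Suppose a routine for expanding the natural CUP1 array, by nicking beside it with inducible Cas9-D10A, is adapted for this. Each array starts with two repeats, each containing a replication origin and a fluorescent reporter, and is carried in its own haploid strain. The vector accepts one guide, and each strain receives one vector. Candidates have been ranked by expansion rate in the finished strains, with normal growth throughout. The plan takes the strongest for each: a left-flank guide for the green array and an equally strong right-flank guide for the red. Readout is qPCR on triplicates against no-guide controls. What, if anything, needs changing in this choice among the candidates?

The choice depends on whether anything separates the conditions under which the guides were ranked from those under which they will be used.

Cas9-D10A nicks one strand, and a replication fork reaching that nick can collapse into a one-ended break. If the broken end invades an earlier repeat, repair copies part of the array again. The outcome therefore depends on the strand nicked and the direction of the arriving fork. The origin in each repeat matters here because, besides being cargo, it sends forks outwards towards both flanks. A rule about the best side borrowed from CUP1 might not transfer, but these candidates were ranked in the finished strains, with the origins already present. Either flank can work, and the two arrays need not use the same one.

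Expansion adds more origins, but the outermost repeat can still send a fork towards the nick. The target also lies outside the repeated unit, so it should remain a single site as the array grows. Neither feature gives a reason to expect the ranking to reverse.

A guide could also act somewhere besides its intended flank. Nicks on both sides of one array, or competition between guides for Cas9, might alter the outcome, but each haploid strain holds one array and one guide. The left and right guides never meet. Any obstruction by bound Cas9 is already included in the measured rates, and normal growth argues against off-target damage or reporter burden large enough to cost many divisions. Very long arrays may eventually become less stable, but that follows from successful expansion and does not favour a slower guide.

Finally, an origin allows an excised repeat to persist as a circle that qPCR would count. Excision only relocates copies, however, and circles replicate at most once per cell cycle, so this does not itself provide a rival route to rapid gain. The no-guide controls account for spontaneous changes, and triplicate qPCR is suitable for comparing average copy number.

The guides were selected for the desired outcome in the strains where they will be used, and none of these effects undermines that selection. Nothing needs changing, so the work should proceed with the strongest left-flank guide for green and the strongest right-flank guide for red.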